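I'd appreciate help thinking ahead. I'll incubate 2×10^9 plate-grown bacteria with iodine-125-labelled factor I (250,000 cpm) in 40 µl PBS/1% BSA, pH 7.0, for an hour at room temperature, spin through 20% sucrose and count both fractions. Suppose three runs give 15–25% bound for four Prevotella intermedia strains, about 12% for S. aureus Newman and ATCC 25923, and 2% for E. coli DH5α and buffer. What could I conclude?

My first question is whether that much label could reach the pellet without binding. The Prevotella values correspond to about 37,500–62,500 cpm, against 5,000 cpm in the controls. Aggregated tracer would also sediment in buffer alone, so it can't explain the gap. Could plate-grown Prevotella clump and trap more liquid than E. coli? It would have to drag roughly 5–9 µl of the 40 µl mixture through the sucrose. I'd estimate the entire pellet at only a few microlitres, and E. coli adds nothing above buffer, so trapping looks much too small.

Next I wonder whether the S. aureus signal means the tracer is simply sticky, or contains labelled IgG that binds protein A. But S. aureus is known to bind factor I through clumping factor A, so I'd expect it to be positive. With excess BSA present and E. coli at background, I have no good reason to invoke a substantial contaminant or indiscriminate adsorption.

I'd conclude that all four P. intermedia strains bind purified factor I under these conditions, at about 13–23 percentage points above background. Both S. aureus strains also bind, at about 10 points above background, while DH5α shows no detectable binding. I wouldn't treat these percentages as a ranking of affinity, since they also depend on the number of sites per cell. Showing that binding is saturable, or that the bound enzyme still works, would take competition with unlabelled factor I and a cofactor-dependent C3b or C4b cleavage assay, respectively.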